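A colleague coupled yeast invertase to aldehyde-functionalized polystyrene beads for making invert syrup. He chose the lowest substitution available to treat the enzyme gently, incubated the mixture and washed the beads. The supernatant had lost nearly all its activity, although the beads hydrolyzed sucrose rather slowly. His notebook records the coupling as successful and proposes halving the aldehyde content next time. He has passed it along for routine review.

I would move the aldehyde content upward. Low substitution is gentle on an inert support, but polystyrene adsorbs protein by itself. Removing aldehydes probably uncovers more hydrophobic surface, which can cost more activity than multipoint attachment does. An empty supernatant says nothing about whether the bound invertase works.

Repeat the coupling with beads near 1.5 mmol/g alongside the present ones, using 5 mg protein per gram and equal incubation times. Include beads whose aldehydes were first destroyed with sodium borohydride. Judge the preparations by sucrose hydrolysis per gram of washed beads, and divide bound by free specific activity to obtain recovery.

If the quenched beads still capture most of the invertase and recovery stays poor, cover the surface. Treat aldehyde beads overnight with 10 mg/mL polyethyleneimine at pH 10, reduce, wash, and add enzyme for an hour in 10 mM phosphate at pH 8. This attachment is ionic, so check that activity survives several syrup batches.

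This advice extrapolates from limited experience with lignin, and the side-by-side coupling will show whether it transfers.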